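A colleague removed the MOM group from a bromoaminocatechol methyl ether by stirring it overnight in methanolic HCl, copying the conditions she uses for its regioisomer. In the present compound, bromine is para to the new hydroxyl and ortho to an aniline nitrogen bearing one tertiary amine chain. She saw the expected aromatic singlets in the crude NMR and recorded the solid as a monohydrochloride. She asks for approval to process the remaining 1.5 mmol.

I would change the acid before approving this. Success with a regioisomer does not transfer, because here both hydroxyl and nitrogen activate the carbon bearing bromine. HCl can strip that bromine and install chlorine, and the chloride would show aromatic singlets too. Check the existing solid by LC-MS for a 3:1 pair 44 units below the ⁷⁹Br ion and a halogen-free ion 78 below.

For the remainder, generate HBr in the flask. Bromine loss is thought to be reversible, and with bromide as the only halide, rehalogenation can return the intended product. Support for this is limited, so verify it on a small sample.

For 1.5 mmol of free base, use 15 mL of dry methanol at −60 °C and slowly add 0.45 mL of acetyl bromide. Add no scavenger. Allow 30 minutes cold and about 12 hours at room temperature, confirm conversion, and evaporate directly to the hydrobromide. Repeat the LC-MS check.

Finally, measure the salt's bromide content before reporting a yield, as the aniline may be protonated as well as the side chain.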